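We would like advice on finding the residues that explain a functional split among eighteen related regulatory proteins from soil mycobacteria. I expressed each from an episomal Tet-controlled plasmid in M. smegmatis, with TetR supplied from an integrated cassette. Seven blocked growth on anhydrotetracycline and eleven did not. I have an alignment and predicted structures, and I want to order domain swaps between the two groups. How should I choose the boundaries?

Confirm the groups before choosing boundaries. Some of your eleven may be inhibitors that never reached an effective concentration, because TetR can go on repressing in the presence of inducer. Even one mislabelled protein could make you discard the relevant residue. Neither a higher dose nor a weaker repressor cassette reliably prevents this.

Transform equal amounts of all eighteen plasmids into one batch of TetR-free cells, with empty vector, one established inhibitor and a no-DNA sample. Verify that the same DNA gives normal yields in your uninduced TetR host. Relative efficiency is colonies per microgram divided by the empty-vector value in the same host. Treat values repeatedly below roughly 0.01 as inhibitory, tuning this thinly supported cutoff to your replicates.

Move any new positives into the inhibitory group, noting that they required constitutive expression. Keep as negatives only those that also transform and grow normally without TetR, and sequence their promoters and inserts from those colonies. Compare tagged swap partners with a known inhibitor by Western blot, since scarce protein can mimic inactivity. Then place boundaries around regions that still separate the groups.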